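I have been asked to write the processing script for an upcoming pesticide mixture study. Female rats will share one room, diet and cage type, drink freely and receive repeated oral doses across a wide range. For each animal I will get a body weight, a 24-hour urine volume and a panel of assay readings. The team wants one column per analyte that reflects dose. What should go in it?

What stands out is that these are full-day collections from uniformly housed rats. My habit would be to multiply by volume to correct for dilution, but in this setting most polar metabolites gain only a few hundredths in R². Parent compounds and some metabolites are reported to lose fit. A script that converts everything could weaken several columns for very little return.

So I need a rule for exceptions. If weights differ, I will put volume and amount on a per-kilogram basis throughout. The script should first plot volume against dose. Any shift means that conversion alters the dose signal itself, and the team should then get both columns.

With no shift, it will take logs of concentration and volume, remove each dose group's mean, and regress the concentration residuals on the volume residuals. A confidence interval wholly below −0.5 for the slope tells me that amount has less log-scale scatter and deserves first try. An interval crossing −0.5 earns amount a sensitivity analysis only.

I will set the default output to ng/mL.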